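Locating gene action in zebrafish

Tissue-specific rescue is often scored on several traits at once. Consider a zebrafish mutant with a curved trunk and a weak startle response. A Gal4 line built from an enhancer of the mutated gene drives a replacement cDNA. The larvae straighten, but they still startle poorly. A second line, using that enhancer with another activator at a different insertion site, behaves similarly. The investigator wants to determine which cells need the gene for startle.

Before proposing additional cells, measure startle in non-mutant larvae carrying each driver alone, at the rescue copy number, against driver-free siblings. A gene's own enhancer fragment can disrupt one trait and conceal its rescue while another recovers. Switching activator and site preserves that fragment. If the drivers impair startle, omit them and repeat rescue and knockdown using an unrelated enhancer that covers the candidate cells and is harmless alone. The evidence for this effect is slight and comes from flies, so the sibling comparison must establish whether it applies in fish.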